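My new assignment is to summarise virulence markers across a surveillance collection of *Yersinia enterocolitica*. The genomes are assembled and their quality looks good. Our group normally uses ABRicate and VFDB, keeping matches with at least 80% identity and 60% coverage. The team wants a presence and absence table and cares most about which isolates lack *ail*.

What would an empty cell tell me? This pipeline can leave *ail* blank for every true carrier, even while recognising other virulence genes and the *Y. pseudotuberculosis* version. Good assemblies won't help if, as seems likely, the reference is too different.

So I need an established *Y. enterocolitica* carrier, screened exactly like the collection. Without a hit there, I can't interpret any blanks. I also need Bakta annotations, with each candidate aligned against this species' own *ail* to weed out related genes. I'll enter "absent" only after the search is validated and annotation agrees.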